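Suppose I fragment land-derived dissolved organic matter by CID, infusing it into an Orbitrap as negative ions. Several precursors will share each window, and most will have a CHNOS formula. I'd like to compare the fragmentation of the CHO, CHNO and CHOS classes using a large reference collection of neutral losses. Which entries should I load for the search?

Load the whole negative-mode collection, including entries with phosphorus, chlorine and fluorine. Some CHNOS-assigned precursors in this material match such losses, and your CHOS class is especially affected. A collection trimmed to fit each formula can only ever agree with it.

After recalibrating on water and carbon dioxide losses, take all precursor-to-product differences in each window, unassigned peaks included, and search at ±0.0002 Da. Inspect intense, well-fragmented precursors first, asking whether the matched losses need elements that the formula lacks. Most won't. Also verify that nearly intact precursors attract few hits, as a check against widespread random matching.

A conflict doesn't prove that another element is there. Evidence for the effect is sparse, and hidden ions, misassignment and luck all remain possible causes. For repeated conflicts, a wider element set and higher resolution are worth trying.

In your class comparison, retain formulas with agreeing matches and note that those with few matches remain untested. Show repeatedly contradicted formulas as uncertain, and name a new element only after independent confirmation.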